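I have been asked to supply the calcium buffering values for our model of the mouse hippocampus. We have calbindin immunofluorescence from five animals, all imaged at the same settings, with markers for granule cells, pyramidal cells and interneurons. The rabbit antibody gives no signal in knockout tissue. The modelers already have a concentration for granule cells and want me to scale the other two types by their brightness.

My intensity ratios will become concentrations, so I need to know whether a molecule of calbindin gives the same signal in each type. The knockout cannot tell me that. An antibody can label exactly the right neurons while fixation or binding partners hide more of its epitope in one type. All five mice would share that error, and even the order of the types could be wrong.

Before sending numbers, I need a second antibody to confirm the differences.

1. I will co-stain sections from several mice with an antibody from another host, preferably against another part of calbindin. I will titrate both, check for competition against single stains, and swap fluorophores.

2. I will outline cells with an independent marker and record both background-subtracted mean intensities, A and B.

3. For cells well above background, I will compute d = log2(A/median A) − log2(B/median B), using each field's medians. I will plot d against type and soma size, with confidence intervals based on mice. A gap of one unit between types means that my scaling factor changes twofold with the reagent. A good overall correlation could conceal this in the scarce interneurons.

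4. I will group cells by brightness with each antibody, cross-tabulate the groups and calculate the type ratios twice. A difference passes if its direction matches and the disagreement is small beside it.

5. If the antibodies conflict, I will neither average them nor choose the brighter. I will seek an endogenous tag or mass spectrometry of sorted cells. Meanwhile, I can report only labeling with a named antibody, which may reflect detection.

Evidence on how often this happens is thin, so my own co-stain has to guide me. Even agreement will not prove that brightness is linear in concentration, and I will ask the modelers to try a range of values.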